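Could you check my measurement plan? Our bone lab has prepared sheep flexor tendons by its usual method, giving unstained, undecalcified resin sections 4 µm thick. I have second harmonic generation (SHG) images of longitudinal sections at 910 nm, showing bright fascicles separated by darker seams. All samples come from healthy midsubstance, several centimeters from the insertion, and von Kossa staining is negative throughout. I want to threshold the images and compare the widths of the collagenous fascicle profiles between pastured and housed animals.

SHG depends on molecular order, so its brightness need not follow fibril content or mark where mineral begins. This matters in thin undecalcified sections of forming lamellar bone, where deep osteoid with few fibrils can be brighter than the mature bone beside it, possibly because mineral attenuates the signal. Separating those regions calls for a registered mineral map of the same section.

Your samples are tendon midsubstance with negative von Kossa staining. They contain neither a mineralization front nor an osteoid layer, and the boundary you want is the edge of the collagen bundle itself. Go ahead with thresholding.

Start by verifying the pixel size. Check that laser power, gain and detection settings were consistent, and that the brightest fascicles are not saturated. Because aligned collagen responds to the direction of polarization, use circular polarization or keep the tendon axis at the same angle to a linearly polarized beam.

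Next, subtract background measured in empty resin. Choose a threshold rule on a few images with the group labels hidden, and apply it to the whole set. Inspect the masks against transmitted light views, making sure that dark crimp bands have not split a fascicle and that narrow seams have not been bridged. Exclude folds, knife damage and profiles whose width runs outside the frame.

Then measure perpendicular to each fascicle's long axis at regular intervals. Sample comparable positions and depths in every tendon, since a longitudinal cut can miss a fascicle's widest part. Describe the results as profile widths for that reason.

Finally, calculate a mean for each sheep and compare the groups using those means, with a confidence interval for the difference. Repeat with slightly higher and lower thresholds to see whether the conclusion holds. You do not need to add mineral mapping or registration.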